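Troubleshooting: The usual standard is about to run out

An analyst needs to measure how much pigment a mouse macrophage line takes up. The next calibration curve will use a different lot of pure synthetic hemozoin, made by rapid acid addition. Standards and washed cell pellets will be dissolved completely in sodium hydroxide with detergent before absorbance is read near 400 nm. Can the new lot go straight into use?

**Assessment:** The synthesis route matters when intact crystals are used to stimulate cells. Fast acid addition produces nanocrystals, and at least one mouse macrophage line responds more to them than to an equal weight of parasite-sized synthetic crystals. Natural pigment, for its part, can be more potent than acid-precipitated material that has never been sized. Stimulation experiments therefore call for controlled synthesis, a size check and comparison with natural pigment on an equal heme basis.

Here the new lot serves only as a standard and is fully dissolved before measurement. No crystals remain, and the same amount of heme gives the same absorbance whatever their original size.

**Action:** Calibrate in the ordinary way.

1. Weigh the dry standard and dissolve it in the solution used for the samples.
2. Prepare fresh dilutions spanning the expected concentrations.
3. Read them against a reagent blank, and use pigment-free cells to establish the samples' background.
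4. Calculate sample heme from the linear part of the curve.

Put the new lot into service without microscopy or a cell stimulation test.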